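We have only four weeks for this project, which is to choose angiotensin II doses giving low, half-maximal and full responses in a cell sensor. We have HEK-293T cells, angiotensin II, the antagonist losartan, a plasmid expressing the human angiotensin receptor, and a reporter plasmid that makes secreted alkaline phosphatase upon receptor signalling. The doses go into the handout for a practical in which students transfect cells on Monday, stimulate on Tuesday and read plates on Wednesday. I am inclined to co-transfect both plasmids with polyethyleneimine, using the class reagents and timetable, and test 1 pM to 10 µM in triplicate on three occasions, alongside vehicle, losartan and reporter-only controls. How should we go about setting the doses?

These doses need to work in the students' hands, and the calibration uses their cells, reagents and timetable. Could anything still make the numbers misleading? Angiotensin II is not perfectly stable in culture, because serum and cell peptidases degrade it and receptors internalise it. Overnight, that could shift the apparent half-maximal dose well above the binding constant. But the handout specifies what to add, and the same losses will occur in class, so the measured curve already allows for them.

Is the sensor really silent without hormone? Probably not, since promoter leak and basal receptor activity produce phosphatase that accumulates in the medium. Stimulated output accumulates too, however, and the vehicle wells will show the usable window directly. Reporter-only wells will reveal any contribution from endogenous receptors. Losartan may not block the highest doses completely because it is competitive, but that would not alter the doses chosen.

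What about variable transfection? It will change the signal's height and, through spare receptors, may move the midpoint somewhat. With an ordinary slope, a twofold shift would turn a nominal 50% response into 33% or 67%, still clearly between low and full. Three independent occasions will show how much movement to expect.

Is the range wide enough? Responses through this receptor are typically half-maximal around the nanomolar range, and a simple curve climbs from 10% to 90% over about two orders of magnitude. Seven orders should capture both plateaus even with appreciable degradation. Each run takes three days, so three weekly runs leave a week spare.

Go ahead with the planned titration, which I am confident will give usable doses. Fit a sigmoid curve to each run, then take the concentration giving about 10–20% of the response above vehicle as the low dose, the geometric mean of the midpoints as the half-maximal dose, and the lowest concentration consistently on the plateau as the full dose.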